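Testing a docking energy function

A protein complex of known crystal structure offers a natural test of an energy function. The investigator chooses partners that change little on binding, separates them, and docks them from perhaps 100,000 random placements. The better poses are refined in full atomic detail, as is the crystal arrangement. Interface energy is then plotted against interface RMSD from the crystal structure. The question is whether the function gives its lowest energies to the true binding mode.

Most people would first check that the relaxed native lies below every decoy. That comparison is biased towards passing. Each short search stays near its start, and refinement draws a pose into a funnel only from about 3–4 Å interface RMSD. The native is placed in its funnel, while a deeper rival must be hit by luck. Polishing the best clusters or comparing halves of the run cannot exclude a basin that was never visited.

Generate competitors by replica exchange instead, so that partners can repeatedly separate and rebind.

1. Set up low-resolution, rigid-body replica-exchange Monte Carlo with unbiased moves in RosettaScripts.
2. From a pilot scan, choose three temperatures spanning mostly bound to mostly unbound, with overlapping energy distributions and about 25% swap acceptance.
3. Penalise centre separation harmonically beyond R1 + R2 + 8 Å, where each R is a partner's largest centre-to-surface distance.
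4. Run four independent, randomly started simulations of five million steps, attempting swaps and saving poses every 1,000 steps. Cap the contact reward at −10 Rosetta units in two, since uncapped scoring overfavours large interfaces and capping erases local differences.
5. Discard the hottest level and poses with low-resolution interchain scores above +10. Refine all the rest, because low-resolution ranking is unreliable.
6. Superimpose the same monomers on the crystal complex and run 1,000 identical refinements as the reference.
7. Plot interface energy (complex minus separated partners) against interface RMSD for both sets. Count decoys below both the reference's median energy and its 75th-percentile RMSD to measure native recovery.

Convergence requires repeated binding and unbinding, agreement between simulations, and densely populated funnels. Pass the target only if the search converges with the native clearly lowest. A clearly deeper non-native basin means failure, and anything else is inconclusive. Passes remain provisional, because the low-resolution score can steer sampling away from all-atom minima.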